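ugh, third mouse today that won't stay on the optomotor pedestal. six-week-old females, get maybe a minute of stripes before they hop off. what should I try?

They're most likely just young, jumpy and short on habituation. I'd stop for today and try this.

1. Give them two or three days of tunnel or cupped handling, plus five minutes daily on the pedestal with gray screens.
2. Calmly return them after every hop. Going straight home rewards jumping.
3. On test day, allow 30 minutes in the room, then run two or three minute blocks, with gray between trials.

Three in one day also makes it worth checking for a wobbly or slippery pedestal, male scent, cleaner fumes or new noise, especially if they were fine before. If they only jump when the stripes move, check for stutter.

For persistent jumpers, split testing across days, or wait a week or two if age isn't critical.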